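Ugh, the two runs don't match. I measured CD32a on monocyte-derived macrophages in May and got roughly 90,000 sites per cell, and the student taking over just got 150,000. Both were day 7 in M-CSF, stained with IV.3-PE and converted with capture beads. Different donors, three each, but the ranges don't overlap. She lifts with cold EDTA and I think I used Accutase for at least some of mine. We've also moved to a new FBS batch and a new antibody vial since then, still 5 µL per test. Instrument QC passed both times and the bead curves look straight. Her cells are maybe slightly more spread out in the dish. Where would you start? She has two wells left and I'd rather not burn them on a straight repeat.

I'd start with the lifting method, since Accutase can reduce some macrophage surface markers and you can test it within one donor.

1. Lift one well with cold EDTA and split the cells. Give half your May Accutase exposure while the rest stays cold, then wash and stain equal numbers with a viability dye. A drop of around 40% would account for the gap, in which case standardise on EDTA.
2. Check saturation on the same cells, because 5 µL from two vials need not be the same dose. Compare 5 and 10 µL, plus the old vial if available, and stain beads with each. If the signal climbs, retitrate for both cells and beads. Straight bead curves don't prove saturation. At saturating doses IV.3 can also bind macrophage CD32b. How much varies between labs, so compare with and without an unlabelled aglycosylated 2B6 pre-block, and keep it in every CD32a tube if the count drops.
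3. If neither matters, suspect the FBS or donors. More spreading could mean larger cells with more receptors, and three donors per group can separate by chance. Compare the sera on one donor's monocytes at the next differentiation.

Before harvesting, run both sets of files through the same gates and background subtraction, and check that each used the assigned values for its own bead lot. Also see whether your notes identify any May samples lifted with EDTA, since equally low counts in those would argue against Accutase.

Keep the second well to confirm whatever turns up, and don't pool the runs yet.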